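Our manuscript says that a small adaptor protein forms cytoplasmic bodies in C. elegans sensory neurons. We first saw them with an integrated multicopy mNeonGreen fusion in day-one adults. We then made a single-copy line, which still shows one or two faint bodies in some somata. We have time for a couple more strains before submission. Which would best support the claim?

Make a strain expressing only mNeonGreen, matched for promoter, level, neurons and age, and a single-copy adaptor fusion to mEYFP with A206K confirmed. mNeonGreen is monomeric in vitro yet can produce mostly immobile foci unaided, so your faint bodies could still be the tag, whichever terminus carries it. mEYFP alone remains diffuse. Evidence on this is sparse, so let your strains decide. Keep the claim if the bodies are absent with tag alone, appear with mEYFP at comparable expression, and agree with antibody staining. Meanwhile, describe them as possible tag aggregates.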